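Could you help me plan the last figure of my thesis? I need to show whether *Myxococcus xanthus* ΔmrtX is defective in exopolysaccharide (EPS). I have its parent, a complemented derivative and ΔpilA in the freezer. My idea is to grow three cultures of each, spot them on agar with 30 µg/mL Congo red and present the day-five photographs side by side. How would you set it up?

Build the figure around calcofluor white or trypan blue, with dye-free plates to show that growth is comparable. Your dose of Congo red inhibits ΔmrtX more than its parent, whereas those two stains show no EPS defect. You could end up presenting poor growth as EPS loss, and the complemented strain would seem to agree, because complementation restores dye resistance too.

1. Pour three sets of 0.5% CTT plates with 0.5% agar. Add 50 µg/mL calcofluor white to one, 20 µg/mL trypan blue to another and nothing to the third.
2. Adjust each culture to 3 × 10^8 cells/mL, spot 20 µL on every plate type and incubate at 33°C for five days.
3. Compare each strain's growth on dye with its own growth on the plain plate. These dyes aren't established as less inhibitory or more accurate than Congo red. If one impairs growth, a lower concentration is the first thing to try, though you may lose contrast.
4. Where growth matches, photograph trypan blue color and calcofluor fluorescence under ultraviolet light. Judge the mutant against both the parent and ΔpilA.

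If you still want a Congo red panel, test survival first. Spot 10 µL of tenfold dilutions of your replicate parent and mutant cultures on CTT with 1.5% agar, with and without 30 µg/mL dye. After five days at 33°C, divide each strain's dilution-corrected count on dye by its count without dye, and compare colony sizes. This reveals sensitivity, but it tells you neither the cause nor the amount of EPS. Read Congo red only if both strains are unaffected within replicate scatter and also grow normally on the staining plates.

Otherwise, rest the figure on the other two stains. They are qualitative, so if the mutant looks like its parent, put "no detectable EPS defect" in the legend.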